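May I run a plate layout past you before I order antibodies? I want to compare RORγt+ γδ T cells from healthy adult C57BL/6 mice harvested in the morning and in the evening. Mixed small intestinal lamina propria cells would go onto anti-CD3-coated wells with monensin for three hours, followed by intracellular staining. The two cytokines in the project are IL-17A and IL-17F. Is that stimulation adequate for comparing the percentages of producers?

Yes, it is. Anti-CD3 alone falls short in this population when the question is IFN-γ capacity, which shows up with IL-23 priming followed by PMA/ionomycin. Your readouts are IL-17A and IL-17F, and plate-bound anti-CD3 is sufficient to detect both in these cells.

1. Coat the wells with anti-CD3 at 5 μg/ml and rinse away unbound antibody before plating.
2. Add each mouse's cells in supplemented RPMI 1640 with 10% FBS and monensin (GolgiStop, 1 μl/ml), and keep them at 37°C for 3 hours.
3. Collect the cells and label them with viability dye and your surface panel. After fixation and permeabilization, stain RORγt, IL-17A and IL-17F.
4. Select live single CD45+CD3+TCRγδ+RORγt+ cells, leaving out anything positive for CD4, CD8, CD19 or TCRβ.
5. Calculate the percentages making IL-17A, IL-17F or both for each animal, and compare the harvest times.

Order the antibodies and run both groups on the three-hour anti-CD3 plates as you have laid them out.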